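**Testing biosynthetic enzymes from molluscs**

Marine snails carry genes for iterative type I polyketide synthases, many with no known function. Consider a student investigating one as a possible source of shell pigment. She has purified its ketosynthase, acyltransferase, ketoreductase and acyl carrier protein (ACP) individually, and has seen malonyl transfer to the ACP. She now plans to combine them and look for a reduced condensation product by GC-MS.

Her first assay should also test *E. coli* holo-ACP, at a matched holo concentration. An excised ACP can load properly yet give nothing with its own active ketosynthase, and a naturally independent carrier may succeed where adjusting linkers and conditions fails. This rescue is known from one bird enzyme, so it needs testing in snails.

She should verify ketosynthase priming and loading of both carriers. Ketosynthase-dependent product with only the bacterial ACP implicates the excised carrier. If neither works, she should also suspect the ketosynthase fragment and try the intact synthase.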